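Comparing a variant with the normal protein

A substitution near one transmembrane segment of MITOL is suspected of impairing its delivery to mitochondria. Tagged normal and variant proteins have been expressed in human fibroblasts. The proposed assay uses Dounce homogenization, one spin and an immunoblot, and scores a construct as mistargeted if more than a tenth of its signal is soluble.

Even normal MITOL could fail this test. The overexpressed, tagged protein can look mitochondrial under the microscope yet turn up in quantity in the supernatant. This loss has no established ratio, so it cannot simply be subtracted.

One plausible explanation is continued extraction by p97/VCP in the homogenate. For each construct, divide the harvested cells between ice-cold lysis buffer with 10 µM NMS-873, which inhibits p97, and buffer with solvent alone. Promptly clear the nuclei, centrifuge at 3,000 × g, and centrifuge that supernatant at 100,000 × g. Probe matching cell equivalents for MITOL and for the markers TOM20, PMP70 and LDH. Verify that the fractions add up to the input, then calculate:

Released share = final supernatant / (both pellets + final supernatant).

Whether the drug helps independently of the sequential spins is not established. If it changes nothing, vary the dose and see whether release increases as the homogenate stands. A true targeting defect can also produce soluble MITOL, so call the variant mistargeted only when imaging of intact fibroblasts agrees.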